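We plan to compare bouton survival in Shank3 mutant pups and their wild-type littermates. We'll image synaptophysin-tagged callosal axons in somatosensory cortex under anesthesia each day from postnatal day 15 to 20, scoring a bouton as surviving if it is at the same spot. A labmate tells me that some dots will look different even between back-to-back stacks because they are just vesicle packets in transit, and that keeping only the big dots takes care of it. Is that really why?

Vesicle cargo is one possibility, but it isn't settled. Some puncta do move, split or merge within minutes, and the label cannot tell you whether a mover is cargo, an unpartnered terminal or part of a synapse. A size cutoff won't exclude movers, either. Expect about a tenth of large puncta to move within five minutes, and any that leave your matching radius will be scored as failing to survive.

In both genotypes, at days 15 and 20, take stacks every 30 seconds for half an hour. Score survival from the first stack to the last, and use the frames between to explain each disappearance. Correct registration or detection if neighbors drift together or flicker. Keep your daily survival analysis only if false losses and gains are negligible, both here and over several hours.

Otherwise, follow individual boutons in the movies and use the daily stacks for density. Count a fixed volume at fixed settings, average count/volume in three-day bins, and compare genotypes on net change, 100 × (D₂ − D₁)/D₁.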